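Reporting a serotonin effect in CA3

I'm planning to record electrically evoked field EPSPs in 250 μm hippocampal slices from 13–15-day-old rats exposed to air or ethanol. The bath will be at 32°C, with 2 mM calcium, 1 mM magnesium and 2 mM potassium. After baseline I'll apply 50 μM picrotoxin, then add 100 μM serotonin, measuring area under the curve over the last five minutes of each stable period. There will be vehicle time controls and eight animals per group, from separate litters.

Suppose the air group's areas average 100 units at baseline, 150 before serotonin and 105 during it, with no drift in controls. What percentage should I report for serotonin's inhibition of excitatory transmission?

The detail that matters is that picrotoxin has already raised the response from 100 to 150 units before serotonin arrives. Serotonin acts on that larger response, so the stable picrotoxin period is your reference, and the inhibition is (150 − 105)/150, or 30%. Dividing the 45-unit fall by the original baseline would give 45%, while comparing 105 with 100 would mix the effects of the two drugs and suggest that serotonin did almost nothing.

It is reasonable to wonder what the extra 50 units contain. With GABA-A inhibition blocked and 1 mM magnesium in the bath, greater depolarization could relieve some of the magnesium block of NMDA receptors, and an area measurement would pick up the resulting slow component. To invalidate the percentage, though, that component would have to fall outside what you mean by excitatory transmission, or still be changing independently of serotonin. Neither applies here. NMDA receptor responses are part of glutamatergic excitation, and you are making no claim specific to AMPA receptors. Picrotoxin is present during both measurements, each is taken at a plateau, and the vehicle controls show no drift. Whatever NMDA contribution exists is simply part of the response that serotonin acts on, so you don't need to subtract or block it.

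For the analysis, calculate 100 × (1 − area during serotonin/area in picrotoxin alone) for each slice, then average slices within each animal. Give the mean and confidence interval for the eight animals, and compare the ethanol group using the same calculation. The mean of the individual percentages may differ slightly from the figure obtained from group averages.

With these numbers, you would write: "In slices from air-exposed rats, 100 μM serotonin reduced the evoked field EPSP area by 30% relative to the preceding period in picrotoxin."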